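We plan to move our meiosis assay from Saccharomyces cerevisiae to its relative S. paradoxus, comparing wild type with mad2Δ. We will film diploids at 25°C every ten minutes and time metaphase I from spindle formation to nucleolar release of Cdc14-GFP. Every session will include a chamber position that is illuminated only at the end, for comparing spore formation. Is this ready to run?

Most people would ask about light damage, but your unfilmed position already provides a check on that.

I would look at the endpoint, where a single indicator is being carried into a new species and a mutant at once. An indicator is only known to be exclusive among the cases examined, and elsewhere it can admit impostors. PCR primers considered specific to one diatom genus, for example, also amplify another genus in Arctic water, inflating the species count. Your impostors would be cells that have released Cdc14 without reaching anaphase, and they would exaggerate how much the deletion shortens metaphase.

In S. cerevisiae, mad2Δ and mad1Δ cells often release Cdc14 before their kinetochores even split at metaphase I, whereas mad3Δ cells keep the normal order. Nobody knows why, so for S. paradoxus this is only a suspicion.

Run a pilot first. Film Cdc14 with a red kinetochore marker in both genotypes, and subtract splitting time from release time in each cell. Negative values would reveal the reversal. In companion Rec8-GFP strains, confirm that abrupt loss of bulk Rec8 accompanies poleward separation, and if so, use it to score anaphase I. Also start your clock at kinetochore reclustering, which marks prophase exit. The cerevisiae mutants are slow from there to splitting, so report that interval separately from metaphase.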